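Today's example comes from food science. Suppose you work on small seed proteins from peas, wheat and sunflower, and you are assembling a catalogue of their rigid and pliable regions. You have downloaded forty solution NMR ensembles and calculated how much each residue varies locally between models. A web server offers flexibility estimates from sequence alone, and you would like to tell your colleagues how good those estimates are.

Make the server compete against three numbers. Predict secondary structure from sequence, then give helix one, strand two and coil three. Why? Loops usually vary most, so anything that spots them looks skilful, and even established predictors can fail this contest. Within each protein, compute both Spearman correlations with your profile, averaging ties. Subtract the rule's from the server's, and require a positive median difference backed by a Wilcoxon signed-rank test. And don't expect perfection. Limited evidence puts even structure-based simulation near 0.7, which you can check with CABSflex.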